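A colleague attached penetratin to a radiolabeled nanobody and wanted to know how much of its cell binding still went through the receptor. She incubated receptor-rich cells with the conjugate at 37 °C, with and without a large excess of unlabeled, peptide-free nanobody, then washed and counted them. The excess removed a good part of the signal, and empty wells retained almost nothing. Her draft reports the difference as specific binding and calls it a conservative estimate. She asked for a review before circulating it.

The tracer carries a cell-penetrating peptide, yet every cell tested expresses the receptor. Penetratin can produce substantial receptor-independent binding, and excess peptide-free nanobody can reduce that too, possibly because the nanobody itself makes nonspecific surface contacts. Her subtraction credits all such loss to the receptor. Incomplete competition errs in the opposite direction, so her figure is neither a safe minimum nor a safe maximum. Empty wells cannot reveal displaceable binding to cells, and neither can a blocker plateau.

The essential addition is receptor-negative cells, both with and without blocker.

1. Run positive and negative cells side by side, each blocked and unblocked, preferably using a knockout of the same line. Match cell amount, tracer and blocker concentrations, time and temperature.
2. Put the unmodified labeled nanobody through the same conditions. It should block almost completely on positive cells and barely bind negative ones.
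3. Separate surface from internalized activity with a cold acid wash. Express counts as a percentage of added activity per matched cell amount.
4. Calculate specific binding = (total − blocked) on positive cells − (total − blocked) on negative cells. For independent means, its standard error is the square root of the sum of the four squared standard errors. Divide the estimate by total binding on positive cells for the specific fraction.
5. Compare the two blocked values. Agreement supports the correction. If more remains on positive cells, suspect incomplete competition or different backgrounds, titrate the blocker on both lines and call the estimate approximate.
6. Repeat these controls for every peptide and stereoisomer.

Evidence for the effect is limited, trace receptor on nominally negative cells could contribute, and the correction is unvalidated. A verified knockout lets her check her own system. If blocking changes nothing there, ordinary subtraction stands. Until then, the draft should say only "blockable binding."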